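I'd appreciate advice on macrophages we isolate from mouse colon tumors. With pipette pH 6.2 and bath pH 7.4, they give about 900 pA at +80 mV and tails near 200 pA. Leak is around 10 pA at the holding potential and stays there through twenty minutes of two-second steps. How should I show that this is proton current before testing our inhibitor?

Measure tail reversal at two or three bath pH values, and check that it follows the Nernst prediction, about −70 mV in your present solutions and 59 mV per unit. That test misleads in tiny, fragile monocytic suppressor cells, where leak overwhelms the tails and corrected ramps with pH and blocker checks are needed. Your tails are about twenty times your leak, and your cells tolerate repeated steps, so it is appropriate here. Then test the inhibitor with ordinary steps against time-matched vehicle, rechecking reversal during exposure.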